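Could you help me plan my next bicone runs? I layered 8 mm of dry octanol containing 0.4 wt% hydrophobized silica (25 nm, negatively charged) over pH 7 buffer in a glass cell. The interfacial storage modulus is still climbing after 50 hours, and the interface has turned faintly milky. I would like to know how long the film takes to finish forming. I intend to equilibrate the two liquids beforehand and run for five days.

Curves like this can arise when water enters octanol, apparently weakening particle repulsion so that aggregates sink onto the interface. The bicone registers that sediment even if the usually negative interface repels your particles. Equilibrating the liquids supplies water from the outset and may make matters worse.

First, stand dispersions in dry, partly wet and saturated octanol, and in dry octanol over buffer. Use glass, 8 mm of oil and the full run time, following haze and supernatant concentration. Convert the mass concentration lost, Δc, into monolayers with N ≈ ΔcH/(0.6ρd), where H is oil depth, ρ particle density and d diameter. If water promotes settling, keep starting dry and interpret only the hours before appreciable deposition.

Next, compare pendant drop tension with a particle-free blank at several pH values, ideally including positive particles as a control. A decrease supports adsorption once impurities are excluded. If tension is unchanged, report probable sedimentation with no evidence of spontaneous adsorption, although sparse adsorption remains possible.

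This explanation rests on indirect evidence, so let your own vials set the run length.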